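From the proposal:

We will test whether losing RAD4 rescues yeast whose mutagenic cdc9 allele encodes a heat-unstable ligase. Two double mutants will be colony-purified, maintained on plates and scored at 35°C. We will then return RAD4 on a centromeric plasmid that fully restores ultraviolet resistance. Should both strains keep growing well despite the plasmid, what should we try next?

Reviewer's comment: A dud plasmid is most people's first thought, but restored ultraviolet resistance disposes of that. I am more concerned by the repeated picking of struggling cells, which favours any lineage that has found relief. Yeast given an editing plasmid with duplicate promoters illustrate this: the largest colonies tend to be failures, probably having recombined away the expensive editor.

Your best colonies may similarly have escaped their ligase shortage. Returning RAD4 would then change nothing, and you might invent a lasting effect of its absence.

Measure ligase next, and preferably before interpreting any rescue. Both isolates could have regained it, possibly through suppressors. After three hours at 35°C, immunoblot them beside wild type and the single mutant, with a loading control. Restored protein means that they cannot show how cells tolerate its shortage. Then backcross to see whether growth separates from the deletion, and sequence the ligase allele.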